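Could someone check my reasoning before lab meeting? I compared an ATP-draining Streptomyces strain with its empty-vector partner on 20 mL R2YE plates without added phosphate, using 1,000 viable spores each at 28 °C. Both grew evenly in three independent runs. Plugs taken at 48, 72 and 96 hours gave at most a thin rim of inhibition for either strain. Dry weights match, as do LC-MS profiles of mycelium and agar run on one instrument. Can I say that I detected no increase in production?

Yes, that is a fair reading of your data.

Matching zones can mislead when the producers come from heavily seeded plates, at around 10⁵ spores. Crowding can then activate the control, probably through starvation, and cover up whatever the construct does. You used 1,000 spores, and your control barely inhibits the indicator on any day. There was plenty of room for an increase to show, so you can write this up in the ordinary way.

1. Average the plugs within each plate, then the plates within each run, separately for each strain and day. Your sample size is three, because plugs from the same culture are not independent.
2. Subtract the control diameter from the engineered diameter within each run. Plot all three differences for each day.
3. Give the mean difference with its 95% confidence interval. For three paired runs, this is the mean ± 4.30 × s/√3, where s is the standard deviation of the differences. The upper limit shows how large a gain remains compatible with your measurements.
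4. Put the dry weights next to the zones. They show that poorer growth is not cancelling out higher production per unit of mycelium.
5. Show the LC-MS comparison for both mycelium and agar. Zones respond only logarithmically to concentration, so the chemistry is your stronger evidence.
6. State the medium, volume, inoculum, temperature and sampling times, and conclude that you detected no increase under those conditions. The construct might still behave differently in another host.

If someone raises crowding at the meeting, the evidence for it is limited and reports from different labs are mixed, so it has to be checked against each strain's own control. Look over your control photographs and put one on the slide. That thin rim answers the question, and you have no reason to replate more sparsely.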